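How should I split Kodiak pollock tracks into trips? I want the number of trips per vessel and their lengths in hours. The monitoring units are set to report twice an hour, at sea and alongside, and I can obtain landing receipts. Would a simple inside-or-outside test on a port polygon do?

Infer port calls from distance to port, speed and the interval between records, tuning the thresholds for each port. Then fill missing end ports from date-checked receipts and extend each trip by its travel time to the dock. Despite the reporting requirement, around one pollock trip in eight can lack an in-port position at one end. An inside-or-outside test misses some calls altogether, which lowers your count and can more than double a trip's length. The fuller approach generally matches observer durations fleet-wide, so base your counts and hours on it.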